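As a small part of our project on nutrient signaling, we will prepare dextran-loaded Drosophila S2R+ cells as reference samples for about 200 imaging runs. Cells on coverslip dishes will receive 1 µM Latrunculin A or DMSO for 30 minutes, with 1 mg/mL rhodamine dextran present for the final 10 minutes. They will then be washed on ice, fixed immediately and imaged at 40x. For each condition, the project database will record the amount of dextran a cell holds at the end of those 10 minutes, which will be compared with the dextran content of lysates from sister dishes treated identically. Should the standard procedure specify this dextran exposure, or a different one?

What I need from these samples is the amount of dextran a cell holds at a defined moment. Over ten minutes, some internalized dextran may already be returning to the medium, and latrunculin could affect that return as well as entry. That would matter if I were reporting an uptake rate, and would push me toward a shorter pulse. But the database records content, which properly includes both processes, and the sister dishes experience the same balance.

I next wonder whether the exposure gives enough signal. Ten minutes at 1 mg/mL is a reasonable fluid-phase load for these actively endocytic cells, and at 40x I need integrated fluorescence per cell without having to resolve every vesicle. Treated cells may be dim, but that would be a legitimate result. The twenty minutes of drug beforehand should allow actin disruption to develop, and the drug stays present throughout loading. A longer pulse would simply define a different quantity.

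Then I consider what happens after the clock stops. Cold washing arrests trafficking and removes free dextran, and with immediate fixation there is no warm chase. Latrunculin rounds cells and could loosen some, but a comparison made per cell accommodates that, provided I collect fluorescence from the whole cell as I ordinarily would.

Fixation is the one step that the imaged cells undergo and the lysates do not. Plain dextran has no amines for aldehydes to crosslink, so it risks leaking from fixed cells and making the images read low against the lysates. The description doesn't say which form is intended, and across 200 runs I want that written down.

I would specify the exposure as planned, 1 mg/mL for the final 10 minutes of the 30 minute treatment, and I am confident it suits the recorded quantity. My one precaution is to name lysine-fixable rhodamine dextran, with aldehyde fixation for the imaged dishes, in the procedure.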